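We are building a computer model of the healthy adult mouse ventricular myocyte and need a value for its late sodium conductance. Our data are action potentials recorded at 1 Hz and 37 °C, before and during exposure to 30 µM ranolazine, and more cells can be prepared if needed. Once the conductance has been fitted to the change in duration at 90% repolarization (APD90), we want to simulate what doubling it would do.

The usual fit represents ranolazine as a reduction in late sodium conductance alone. However, 30 µM ranolazine is expected to prolong mouse APD90 even as it inhibits that current. The fit would then push the conductance toward zero or below, making the doubling simulation meaningless.

To see why, let R be the net outward current during repolarization and C the capacitance. Falling through a small voltage interval ΔV takes C × ΔV/R. If a drug removes inward late current L and net outward current X through other targets, this becomes

time = C × ΔV/(R + L − X).

Duration therefore constrains only L − X. The near absence of the rapid delayed rectifier IKr in mice does not justify setting X to zero. Other potassium currents may be affected, although the target is unidentified. You need data in which X is smaller.

1. Record fresh cells before and during 10 µM eleclazine, a more selective blocker, keeping your rate and temperature. Expect shortening even in healthy cells, which argues for a conductance above zero.
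2. Compute 100 × (drug APD90 − baseline APD90)/baseline APD90 per cell, and assess drift with time-matched vehicle. Also compute APD90 − APD25 to constrain late repolarization.
3. Measure block at the same concentration, using one-second steps from −120 to −20 mV every ten seconds. Subtract the current left when N-methyl-D-glucamine replaces external sodium, integrate from 350 to 800 ms, and divide by capacitance to obtain Q.
4. Calculate the blocked fraction, f = 1 − Q(drug)/Q(baseline).
5. Fit the conductance so that multiplying it by 1 − f reproduces the eleclazine response. Check it against baseline Q before simulating the doubling.

Leave the ranolazine durations out of this fit. Evidence for both drug responses is limited, so take magnitudes from your own recordings and validate other pacing rates separately.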